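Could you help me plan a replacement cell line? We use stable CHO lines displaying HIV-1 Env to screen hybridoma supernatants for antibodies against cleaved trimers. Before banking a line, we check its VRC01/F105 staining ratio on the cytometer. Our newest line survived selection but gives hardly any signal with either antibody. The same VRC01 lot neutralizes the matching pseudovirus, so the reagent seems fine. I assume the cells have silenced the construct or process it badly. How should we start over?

Both of your antibodies target the CD4 binding site. Shielding there can leave a perfectly good line dim, and neutralization does not guarantee bright staining.

Before rebuilding anything, stain with 2G12, PGT121, PGT151 and F105, subtracting parental CHO fluorescence from each. The first two reveal surface Env largely independently of cleavage. Choose one that binds well as your denominator, and calculate PGT151/marker and F105/marker. Do likewise for cleaved and uncleaved reference cells. If the first value is high and the second low, keep the line and verify processing with a surface Env blot.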